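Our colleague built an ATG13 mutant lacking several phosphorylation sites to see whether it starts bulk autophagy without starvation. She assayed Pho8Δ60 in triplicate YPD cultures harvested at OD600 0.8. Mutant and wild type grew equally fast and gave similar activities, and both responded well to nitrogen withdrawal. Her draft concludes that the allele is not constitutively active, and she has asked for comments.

This result is inconclusive. Fast division can keep activated Pho8Δ60 near background despite real autophagy. Equal growth shrinks the gap without cancelling the bias, and the starvation control faces almost no dilution.

She should repeat the comparison with 200 mM hydroxyurea, sampling before treatment and after four and eight hours. Rising specific activity in the mutant alone supports induction, provided a phospho-Sch9 blot shows TORC1 is still on. Experience is limited to one allele, so treated wild type is an essential check. A mutant that remains flat would better justify her conclusion.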